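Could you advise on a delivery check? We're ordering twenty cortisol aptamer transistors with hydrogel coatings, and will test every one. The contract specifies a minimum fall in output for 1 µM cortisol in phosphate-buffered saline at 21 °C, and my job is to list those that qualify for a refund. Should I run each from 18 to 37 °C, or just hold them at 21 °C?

Variation between chips would normally raise a sampling question, but you're testing them all. More interesting is that you'll fail devices on an absent response, when that response needs more than molecular recognition. Such tests can condemn things that work, much as yeast with a correctly mended gene sometimes fail to grow on the plates meant to reveal it. Your chips probably need the DNA to change shape, and at some temperatures they can bind cortisol with no signal or a reversed one.

But the supplier has promised an electrical response at 21 °C. A chip that binds silently there, or responds beautifully at 37 °C, still misses the specification, so no other temperature could change your list. Hold them at 21 °C, let the baseline settle, add the specified cortisol, and claim for those that fall short.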